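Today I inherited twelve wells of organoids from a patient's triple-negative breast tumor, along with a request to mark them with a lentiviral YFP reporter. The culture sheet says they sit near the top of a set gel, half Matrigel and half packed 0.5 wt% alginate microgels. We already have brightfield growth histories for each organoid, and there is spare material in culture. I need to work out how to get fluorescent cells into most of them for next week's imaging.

My first thought was to extract them, since lentivirus barely gets through set Matrigel and alginate sounds even tighter. That would needlessly disconnect them from their growth histories. This particular mixture largely removes the barrier, so I will pipette vector into the medium and anticipate roughly 80–90% positive organoids, though not every cell will necessarily glow. That expectation rests on just one organoid type and reporter. I will first settle dose and exposure in two wells, using spare material for pure Matrigel, suspension-transduced and vector-free controls, and score them after a few days.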